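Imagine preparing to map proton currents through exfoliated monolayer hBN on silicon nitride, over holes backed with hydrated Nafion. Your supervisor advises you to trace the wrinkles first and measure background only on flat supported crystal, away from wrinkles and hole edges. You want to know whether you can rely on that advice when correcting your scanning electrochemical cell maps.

Question 1: Is that background dependable?

Yes. Flat crystal on intact nitride is a valid blank, because the substrate blocks protons there.

Question 2: What does the restriction achieve?

It excludes the current that some wrinkles carry from holes across the support, which would otherwise inflate the background.

Question 3: How should you apply it?

Trace wrinkles, for example on an AFM overlay recorded after coating and spanning neighbouring holes. Report supported activity on hole-connected wrinkles separately, and investigate other supported hotspots for damage or leakage. Then take your blank where your supervisor advised.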